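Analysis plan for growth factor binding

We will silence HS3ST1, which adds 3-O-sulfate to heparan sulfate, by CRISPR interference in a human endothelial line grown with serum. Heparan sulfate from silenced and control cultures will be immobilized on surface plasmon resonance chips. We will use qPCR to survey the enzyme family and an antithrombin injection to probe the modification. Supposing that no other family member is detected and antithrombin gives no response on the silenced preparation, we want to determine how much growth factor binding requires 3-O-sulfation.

Binding to the silenced preparation will not be classed as independent of 3-O-sulfation on the basis of qPCR and antithrombin. In HCT-116 cells, HS3ST1 is the only such enzyme detected, and its knockout reduces antithrombin staining to background while leaving most of the 3-O-sulfated heparan sulfate measured by mass spectrometry. That proportion cannot be assumed for silenced endothelial cells. If the pattern carries over, however, our intended negative surface would still bear the modification.

We will therefore measure composition by liquid chromatography-tandem mass spectrometry (LC-MS/MS).

1. We will process about four million cells per condition, with a medium-only blank in parallel.
2. Samples will receive pronase E (10 mg per g protein) at 55 °C for 24 hours, followed by 10 minutes at 100 °C and centrifugation.
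3. Supernatants will receive a recovery standard before DEAE anion exchange and desalting.
4. Carbon-13-labeled standards representing several 3-O-sulfated structures will be added. Digestion will use 1.25 μL heparinase I and 2.5 μL heparinase II (both 1.2 U/ml) in 100 μL for 5 hours at 37 °C.
5. After adding carbon-13-labeled disaccharide standards and labeling with 2-aminoacridone, we will quantify each disaccharide and 3-O-sulfated tetrasaccharide against its standard.

Interpretation will follow three rules. A contaminated blank will prompt a search for the source and a repeat, with washed or serum-free cells as the first attempt. Structures that persist alongside a clean blank will restrict our claim to those that decreased. Structures found solely in controls, with good recovery, will be reported as depletion of the measured panel.

Any fall in binding will be confirmed by comparing preparations from silenced cells given active enzyme, inactive enzyme or mock transfection. Should LC-MS/MS be unavailable, we will report only the effect of reducing HS3ST1 products, whether binding falls or stays level.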